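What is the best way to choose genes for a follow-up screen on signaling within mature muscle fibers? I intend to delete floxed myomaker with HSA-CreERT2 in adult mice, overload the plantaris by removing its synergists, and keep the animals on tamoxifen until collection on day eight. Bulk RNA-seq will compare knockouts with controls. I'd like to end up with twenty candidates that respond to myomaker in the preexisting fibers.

Your shortlist depends on which nuclei lose myomaker, so settle that before sequencing. Its expression in overloaded plantaris depends on the satellite lineage. With your driver, whole-muscle myomaker mRNA declines when tamoxifen continues past surgery and shows no decline when treatment ends beforehand. Deletion in satellite-derived nuclei is the probable reason, though cumulative dose also differs. Your top hits could thus reflect a function of incoming cells, and you would screen them in the wrong cell type.

1. Pilot the schedules, since the outcome isn't consistent from lab to lab. Use vehicle, a wholly preoperative course, and a course continuing after surgery with the same total amount. Compare myomaker mRNA in overloaded muscle.
2. For the preoperative course, begin with 0.075 mg/g intraperitoneally once daily for five days. You can add a two-week washout as a precaution.
3. Establish by PCR that fibers from unoperated muscle carry the deleted allele. Don't pick a schedule just because it gives the lowest bulk myomaker signal.
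4. Run that PCR on unfused myogenic cells sorted 3–7 days into overload, with gates that retain differentiating cells. A deletion product only under continued treatment shows that it isn't fiber specific. A product only in fibers suggests spared progenitors, without excluding deletion after they fuse.
5. Measure how much myomaker expression new nuclei bring back. If it is substantial, or initial deletion is weak, an empty hit list will be inconclusive.
6. If the preoperative course passes, sequence overloaded and sham muscles from knockouts and identically dosed Cre-negative littermates. Test the genotype-by-overload interaction, control the false discovery rate, and rank the significant genes by effect size.
7. Localize the leading transcripts by in situ hybridization, because bulk differences can also reflect changes in cell composition.

Take forward up to twenty genes that change under the validated schedule and are expressed in fibers.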